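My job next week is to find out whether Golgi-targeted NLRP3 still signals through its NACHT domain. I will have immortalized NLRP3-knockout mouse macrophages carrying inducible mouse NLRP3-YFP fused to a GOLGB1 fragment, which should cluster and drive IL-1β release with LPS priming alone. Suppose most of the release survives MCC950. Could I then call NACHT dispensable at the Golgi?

No, I could not. MCC950 inhibits this clustered fusion only mildly despite its unmutated binding site, so surviving release would not establish bypass. I need a drug that suppresses it, and oridonin does. I will add 0.5–2.5 µM 30 minutes before LPS and inducer, then compare IL-1β with vehicle about 11 hours later.

The NACHT question needs a Walker A mutation in the fusion to disable ATP binding. If that mutant loses activity at similar expression, I will conclude that signaling still requires NACHT.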